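When few plant cells show both of two viral reporter colours, a hasty reader concludes that very few genomes start replicating in each cell. But doubles are also scarce when one colour contributes less. A calculation that insists on equal shares can express that imbalance only by lowering the founder count.

Something similar happens when a smooth energy curve is fitted to simulation data with the noise pinned at sampling error. Other discrepancies have nowhere to go, so the curve wriggles to follow them and becomes less accurate. Each model makes a free quantity pay for a false assumption.

**Exercise**

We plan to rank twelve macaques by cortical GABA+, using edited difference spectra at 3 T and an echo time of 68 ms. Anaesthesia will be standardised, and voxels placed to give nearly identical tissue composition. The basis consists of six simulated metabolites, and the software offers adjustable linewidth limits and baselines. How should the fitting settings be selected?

**Solution**

The basis asserts that six signals explain everything, leaving adjustable terms to accommodate the rest. Omitting macromolecules corresponds to assuming equal colours, and GABA's width can yield as the curve's smoothness does. In human spectra, GABA probably broadens over macromolecules and an unrelated 3.2 ppm feature, inflating estimates while cleaning the residual. In macaques this is a suspicion, but it could scramble the ranking.

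Select settings by what GABA covers, even if residual peaks remain. Start with a stiff baseline and a two-proton, 14 Hz Gaussian at 3.0 ppm, reporting its sum with GABA. Tracking of grey matter fraction is normally a second test, but twelve similar voxels cannot support it. Rely on overlays of the mean data and components, rejecting settings that stretch either component over 3.2 ppm or lift the baseline under 3.0 ppm.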